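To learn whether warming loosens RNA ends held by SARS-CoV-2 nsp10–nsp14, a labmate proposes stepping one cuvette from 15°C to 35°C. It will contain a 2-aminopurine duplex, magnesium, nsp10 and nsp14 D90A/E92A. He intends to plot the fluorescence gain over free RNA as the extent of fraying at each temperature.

Cleavage brightens 2-aminopurine just as fraying does, and D90A/E92A with nsp10 gives a slow exonuclease-assay signal in at least one purification. Results are lab-dependent, with gels and FRET negative elsewhere, so he must check whether product could accumulate during his ramp.

He should follow separately purified subunits, individually and mixed, against a blank throughout it. A subunit climbing like the mixture warrants repurification. A continuing climb needing both warrants fresh protein from wild-type-free equipment, because carryover could imitate mutant catalysis. He should postpone the fraying plot until the mixture holds steady at each temperature.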